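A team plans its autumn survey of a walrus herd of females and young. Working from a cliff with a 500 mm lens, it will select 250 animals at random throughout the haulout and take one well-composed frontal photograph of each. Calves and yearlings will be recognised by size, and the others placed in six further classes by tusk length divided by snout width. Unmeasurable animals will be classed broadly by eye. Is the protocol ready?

The weak step is the one that turns a solid object into a measurement from a single viewpoint. Image length equals real length only when the object lies square to the viewer. Any departure subtracts something, and small departures are hard to recognise until there is another view to set beside the first.

In this survey the subtraction falls on the tusk. The 6–9-year class begins at a ratio of 0.65, so a female at 0.70 needs only about 22 degrees of tilt to fall out of it. She is then both lost from the adults and added to the juveniles, and the herd's recruitment looks healthier than it is.

The protocol needs amending, because well-composed photographs often foreshorten tusks and so underestimate age. The team should record video or bursts for about 40 seconds on each side of the selection frame, inspect the sequence even when the first image seems fine, and measure the most perpendicular view of the tusk. Roughly a third of eight-class assignments may change, compared with some 5% of three-class ones, although these rates are too uncertain to serve as corrections. If sequences are impractical, the report should lead with 0–2, 3–5 and 6+ years, and explain that even then a sizeable minority of apparent 3–5-year-olds are probably adults.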